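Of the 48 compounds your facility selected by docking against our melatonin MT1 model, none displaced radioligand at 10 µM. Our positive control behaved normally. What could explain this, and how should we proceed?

The likeliest explanation is that our model or scoring selected inactive compounds. Your normal positive control argues against a general assay failure. Zero hits would occur about 9% of the time with a true hit rate of 5%, and more often if the compounds were closely related, so the result alone does not prove the model wrong.

These are the causes to consider, likeliest first:

- The pocket may be inaccurate, particularly if it was modelled by homology. We should compare it with the experimental MT1 structures, especially around Gln181, Asn162 and Phe179, and switch to one of those if it differs.
- The selection may have favoured large, greasy or strained molecules. The MT1 site is compact, so we would reselect with size and strain filters, requiring plausible hydrogen bonds and more diverse scaffolds.
- Weak binding may have been missed. Radioligand at five times its Kd raises the IC50 to six times the Ki, so keep it near or below Kd.
- The compounds may have precipitated or degraded. Check five to ten by LC-MS and for solubility in assay buffer, and use fresh stocks if they fail.

The quickest way to separate these is for us to dock 30 to 50 known MT1 ligands with about 50 matched decoys each, using the original settings. Poor early enrichment implicates the model or protocol, while good enrichment points towards selection, samples or chance. Meanwhile, please send us the raw counts, radioligand concentration and Kd. Retest any compounds showing even 15 to 25% displacement at 30 and 100 µM, solubility permitting, with matched DMSO controls.

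I would buy nothing more until the protocol passes that benchmark. We could then select 50 to 100 diverse compounds and include two blinded, moderate-affinity ligands to test the whole handling process. If no structure gives useful enrichment, shape or pharmacophore searching from melatonin, ramelteon and agomelatine is a good fallback.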